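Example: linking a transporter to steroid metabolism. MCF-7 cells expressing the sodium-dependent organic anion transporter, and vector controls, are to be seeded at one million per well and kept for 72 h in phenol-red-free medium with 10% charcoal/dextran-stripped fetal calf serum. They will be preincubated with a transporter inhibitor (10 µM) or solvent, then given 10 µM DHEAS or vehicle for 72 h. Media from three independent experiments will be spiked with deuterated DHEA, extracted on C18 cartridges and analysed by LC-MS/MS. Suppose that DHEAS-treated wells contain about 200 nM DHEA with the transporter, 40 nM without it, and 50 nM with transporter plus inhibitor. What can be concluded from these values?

Let's start with where the DHEA could come from. Stripping serum doesn't remove every steroid, so some might arrive with the medium. But we need to explain a 160 nM difference between wells containing the same serum. At 10% stripped serum, we would roughly expect residual DHEA at or below the low nanomolar range, and our vehicle wells measure that background directly. It is far too small and would be shared across conditions. Residual estradiol has a different mass and won't be counted as DHEA.

Next we consider the DHEAS itself. At 10 µM, just 0.4% free DHEA in the stock, or equivalent hydrolysis during incubation or workup, would give 40 nM. That is plausible, so we shouldn't attribute all of the vector value to cellular uptake. A cell-free DHEAS incubation would apportion it. However, every treated well gets the same stock and processing, so this cannot produce the transporter-dependent increase or its reversal. The deuterated standard corrects for extraction recovery and ion suppression.

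Could we simply have more cells in the transporter wells? DHEAS can stimulate their growth, but we would need about five times as many to explain the result. Starting from a million MCF-7 cells per well, such a gap in three days is implausible, although growth could add modestly to the difference.

We can conclude that the transporter increases conversion of external DHEAS to DHEA, most simply by delivering it to intracellular steroid sulfatase, after which DHEA diffuses out. Medium DHEA is fivefold higher than with vector, and the inhibitor removes 150 of the extra 160 nM, or about 94%, bringing it essentially to the control level. The 200 nM corresponds to about 2% of the added DHEAS. It represents net accumulation over 72 hours, rather than a transport rate, because some DHEA stays in the cells or is metabolised further.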